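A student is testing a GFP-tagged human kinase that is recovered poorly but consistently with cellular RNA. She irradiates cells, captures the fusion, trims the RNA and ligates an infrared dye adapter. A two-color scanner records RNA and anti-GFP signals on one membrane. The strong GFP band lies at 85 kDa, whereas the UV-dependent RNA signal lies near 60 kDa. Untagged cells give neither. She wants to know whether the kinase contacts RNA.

1. What should she do before blaming another protein?

She should seek a faint GFP species matching the RNA signal, allowing for the adapter's added mass. A minor form may bind, so each species needs its own background-subtracted RNA-to-GFP ratio.

2. Would finding that species without UV establish a cellular subpopulation?

No, because lysate proteases can generate smaller forms. She must first test whether it accumulates during lysate incubation, fades with inhibitors or vanishes when the opposite end is tagged.

3. Is the 85 kDa form inactive?

It may still bind, since its RNA could be labeled inefficiently.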